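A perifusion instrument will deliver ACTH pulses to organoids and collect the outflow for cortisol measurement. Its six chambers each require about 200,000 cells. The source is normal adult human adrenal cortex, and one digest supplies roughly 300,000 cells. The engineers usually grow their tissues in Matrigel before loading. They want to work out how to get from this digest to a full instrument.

The count at loading reflects both growth and survival through every transfer. Define each passage's expansion as E = cells recovered ÷ cells seeded. Adult adrenocortical expansion fades after passage three, so the practical supply is the starting count × E1 × E2 × E3. Filling the chambers takes 1.2 million cells, so those three factors must multiply to at least four.

In Matrigel, these cells grow adherently and most are lost at passaging, probably because gel hinders the self-assembly by which they form organoids. That loss shrinks the product, and later passages cannot be relied on to repay it.

It follows that the cells should aggregate freely before loading. Distribute the digest across ten wells of a low-adhesion 24-well plate, at 30,000 each, in matrix-free adrenal organoid medium. Renew the medium every three days, saving the aggregates. Measure E at each split and load by passage three. If the projection falls short, start more wells from more tissue or run fewer chambers.

Evidence on matrices is sparse, so check any proposed gel by measuring E on surplus cells.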